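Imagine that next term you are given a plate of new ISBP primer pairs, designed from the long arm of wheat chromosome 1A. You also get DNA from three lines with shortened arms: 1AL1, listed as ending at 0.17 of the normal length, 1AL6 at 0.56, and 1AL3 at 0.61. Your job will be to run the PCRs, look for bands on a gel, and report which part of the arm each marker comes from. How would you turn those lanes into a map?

Most of you would draw four bins and put each marker proximal to the break in any line that gives a band. That assumes the deletions fit inside one another in the listed order. Here they don't. 1AL6 keeps some markers from beyond 0.61, and its losses fit inside those of 1AL3, which is backwards.

Why? Perhaps a piece moved to another chromosome, or perhaps the deletion is just smaller than advertised. Neither has been proved, and you can build the map without choosing.

Begin with about ten arm-specific markers of known linkage position, most of them distal. Run all three lines, a euploid, a line lacking 1AL and a DNA quality control. Any marker that 1AL3 lacks and 1AL6 keeps tells you the listed order fails in your stocks.

Then draw three bins from 1AL1 and 1AL3. For an arm-specific marker, two bands mean centromere to 0.17. A band only in 1AL3 means 0.17 to 0.61. No bands mean 0.61 to the tip. Expect to place roughly a third of your plate. Report those three bins, and keep 1AL6 as supplementary information.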